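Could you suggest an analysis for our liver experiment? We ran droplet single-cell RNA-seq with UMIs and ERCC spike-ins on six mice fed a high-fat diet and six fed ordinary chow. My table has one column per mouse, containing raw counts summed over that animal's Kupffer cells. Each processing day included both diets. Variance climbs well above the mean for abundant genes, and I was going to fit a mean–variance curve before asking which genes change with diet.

Fit the curve as you planned, using a standard negative binomial analysis in edgeR or DESeq2.

Fitting causes trouble when the curve is meant to represent technical noise among individual droplets. Spike-in scatter, unequal depth and real differences between cells can all inflate it, so a Poisson baseline calculated from endogenous counts is preferable there. Reports on that baseline differ between labs, and you would need to check it against a uniform RNA control.

Your columns, however, are separate mice. A diet effect has to be judged against the variation among animals eating the same food, so biological variation belongs in your error model. Leaving it out would make ordinary differences between mice look significant.

1. Keep the endogenous counts as raw integers, and set the ERCC rows aside for quality control.
2. Remove genes with too few counts to test, for example with edgeR's filterByExpr.
3. Calculate TMM normalisation factors, so that effective library sizes account for both depth and composition.
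4. Inspect a sample ordination for swaps and outliers, and note any mouse represented by very few cells.
5. Build a design containing processing day and diet.
6. Estimate dispersion under variance = μ + φμ², where μ is the expected count and φ is the dispersion. Let the software share information across genes.
7. Test the diet coefficient with a quasi-likelihood F-test, and control the false discovery rate with the Benjamini–Hochberg procedure.
8. Report fold changes alongside adjusted p-values.

Finally, confirm that the fitted trend follows the gene-level dispersion estimates, and plot your leading genes mouse by mouse to see that no single animal drives the result.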